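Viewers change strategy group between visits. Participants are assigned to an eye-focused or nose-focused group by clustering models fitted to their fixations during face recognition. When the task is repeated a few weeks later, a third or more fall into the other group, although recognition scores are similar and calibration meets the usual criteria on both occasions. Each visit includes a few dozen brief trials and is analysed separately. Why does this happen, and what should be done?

Most likely, the clustering is cutting a continuum in two. Preferred fixation height on faces is fairly stable, but many people sit between the eyes and nose, where a little noise flips their label. Similar recognition scores are unsurprising, since different viewing positions can work equally well.

Check this first by scoring both visits against one fixed pair of eye and nose models. For each person and visit, take the difference in log likelihood per fixation, plot visit two against visit one, and calculate the intraclass correlation. If agreement is good, around 0.7 or above, and the switchers lie near the boundary, use that continuous score and drop the groups.

The other causes, in the order I would check them, are these:

- Separate clustering has moved the boundary. If switching largely disappears with the fixed models, this was probably the cause. Keep common models for both visits, fitted with many random starts. Hidden Markov model fits depend on their starting values, so also refit and recluster one visit under ten seeds to see whether anyone switches with the data unchanged.
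- There are too few fixations for stable individual estimates. Compare odd and even trials within a visit. If they disagree about as much as the visits do, allowing for the halved data, limit models to two or three states and aim to double the trials.
- There is a small vertical offset. Calibration can pass with errors of 0.5 to 1 degree, a sizeable part of the distance from eyes to nose. See whether gaze on the pretrial fixation cross shifts in the same direction as the score. If so, correct the offset, and keep face size, viewing distance and starting position constant.

If scores are reliable within visits but still differ between them after these checks, the change is probably real. A shift in one direction suggests practice or familiarity, so use counterbalanced face sets, and average across visits if you want a trait measure. Should the models remain unstable, fall back on the mean height of the first two fixations on the face.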